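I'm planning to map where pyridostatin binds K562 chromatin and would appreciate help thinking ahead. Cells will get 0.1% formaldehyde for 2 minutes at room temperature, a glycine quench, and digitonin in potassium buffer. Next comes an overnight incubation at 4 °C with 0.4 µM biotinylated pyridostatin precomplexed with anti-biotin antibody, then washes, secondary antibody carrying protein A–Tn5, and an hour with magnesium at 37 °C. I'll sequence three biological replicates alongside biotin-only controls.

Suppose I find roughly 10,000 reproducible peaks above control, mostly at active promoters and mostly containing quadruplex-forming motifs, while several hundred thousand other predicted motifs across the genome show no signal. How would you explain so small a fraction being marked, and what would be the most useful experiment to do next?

Most predicted motifs probably aren't folded and accessible in chromatin. I'd next run CUT&Tag with the quadruplex antibody BG4 on the same cells, expecting substantial overlap with your peaks.

A motif only indicates potential to fold. Duplex pairing and nucleosomes oppose folding, whereas nucleosome depletion and negative supercoiling at active promoters favour it. Fixation could in principle mask or create sites, but 0.1% formaldehyde for two minutes crosslinks sparsely, far too little to plausibly hide hundreds of thousands of sites or generate this pattern. Your biotin-only control accounts for Tn5's background preference for open chromatin. Agreement with BG4, a chemically unrelated probe, would support folded quadruplexes as what pyridostatin is recognizing.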